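It is tempting to read every extra glowing spot as evidence of cellular recycling. Biologists block the breakdown of recycling compartments and count the spots that pile up. With long exposure, however, counts shift even in cells incapable of this recycling, possibly because the drug upsets other processes.

Microbiologists get a sharper surprise from aminooxyacetate. Added to stop an enzyme that makes hydrogen sulfide, it can make cultures release more. It probably also hits enzymes that use the same cofactor to consume the gas. Each readout reflects everything the drug touches, whatever the label says.

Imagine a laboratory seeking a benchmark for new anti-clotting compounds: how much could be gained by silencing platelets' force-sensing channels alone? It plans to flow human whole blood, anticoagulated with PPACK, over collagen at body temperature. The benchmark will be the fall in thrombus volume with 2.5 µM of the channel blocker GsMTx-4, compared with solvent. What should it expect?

This benchmark also equates a drug with one target, so any other action will be folded into it. Expect a large fall that may promise too much. At this dose, GsMTx-4 cuts calcium signals through a different channel, the ATP receptor P2X1, by about 40%. Unlike the sulfide consumers, P2X1 adds to what is measured: blocking it fully shrinks thrombi by roughly a third. A truly selective compound could therefore look disappointing.

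Where the cell biologists can check with a mutant, human blood calls for a second drug. Block P2X1 completely with 1 µM NF449, and compare NF449 plus GsMTx-4 with NF449 alone. Expect a further fall, and call it the P2X1-independent effect of GsMTx-4. Test the new compounds on that same NF449 background.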